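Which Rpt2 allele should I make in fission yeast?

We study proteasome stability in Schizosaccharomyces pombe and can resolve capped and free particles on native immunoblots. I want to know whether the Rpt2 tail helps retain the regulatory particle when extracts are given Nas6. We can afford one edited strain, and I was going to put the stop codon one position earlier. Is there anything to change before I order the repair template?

Move the stop so that all three residues of the HbYX motif are deleted. Removing one displaces the terminal carboxylate, but does not reliably eliminate a tail's contribution. In budding yeast it suffices to sensitize Rpt3 and Rpt5 mutants, whereas Rpt2 needs the complete deletion and responds more weakly even then. An unchanged gel from your planned allele would settle very little.

Full motif deletions are viable in budding yeast and leave workable amounts of 26S. Neither that nor the three-residue rule is established here for your organism, so first check growth, starting 26S and how much Nas6 your wild type tolerates.

Make extracts with 1 mM ATP and 5 mM magnesium chloride, avoiding ATPγS because it masks dissociation. Add 0, 0.1 and 1 µM Nas6, then blot native gels for both regulatory and core particles. You want to see doubly capped proteasomes fall and free regulatory particles rise against the same strain's untreated sample. If the change is faint, increase the dose within the range that spares wild type. Even then, resistance would not prove normal docking.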